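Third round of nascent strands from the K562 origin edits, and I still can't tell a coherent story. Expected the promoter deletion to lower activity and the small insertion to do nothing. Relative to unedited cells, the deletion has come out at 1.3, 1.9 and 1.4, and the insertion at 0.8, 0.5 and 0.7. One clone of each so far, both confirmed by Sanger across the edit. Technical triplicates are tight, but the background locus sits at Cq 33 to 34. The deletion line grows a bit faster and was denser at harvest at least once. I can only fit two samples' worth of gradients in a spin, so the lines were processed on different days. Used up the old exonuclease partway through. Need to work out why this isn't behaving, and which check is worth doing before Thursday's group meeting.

I could be measuring differences between preps. Line is confounded with processing day, the enzyme changed, and background at Cq 33 to 34 is a shaky denominator: one cycle of drift gives twofold, enough to explain everything. Harvest density could also shift the S-phase fraction.

But deletion up and insertion down also fits amplicon position, so I'll check the maps today. If the edits lie between the initiation site and my amplicon, the deletion pulls it closer and the insertion pushes it away. A shift of 100 to 200 bp could matter, though a few bases wouldn't. If spacing changed that much, I'll order primers at matched distances and calibrate them on each line's genomic DNA.

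Before Thursday, I'll run leftover material from all three rounds on one plate with the target, background, two unedited origins (MYC and LMNB2), a genomic standard curve and no-template controls. If normalising to those origins collapses the differences, it's the preps. If they persist, the effect is local, though possibly just positional. Marking enzyme lot and density against each result costs nothing.

The direction has held three times, so it could also be real or clonal. K562 is near-triploid, and Sanger can miss an allele with a larger deletion, so I'll include each line's genomic DNA for copy number. I should also check whether either edit touches a primer site. Promoter loss could plausibly help by reducing transcription through the origin.

Next round, I'll harvest together at about 0.5 million cells/ml, pair each mutant with unedited cells in every spin, use one enzyme lot and start deriving second clones. For the meeting, I can say both shifts are provisional and don't yet show a change in activity.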